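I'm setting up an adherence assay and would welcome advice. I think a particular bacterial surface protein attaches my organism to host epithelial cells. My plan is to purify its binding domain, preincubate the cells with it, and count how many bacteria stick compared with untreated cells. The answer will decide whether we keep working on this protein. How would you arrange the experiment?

Don't let that single comparison decide the project, because a real adhesin can fail it. Staphylococcus aureus FnBPB mediates attachment to healthy human corneocytes, yet coating those cells with its own binding domain does not measurably lower adherence, and reportedly yields bacterial clumps. The matching domain of ClfB, which binds the same protein, loricrin, does lower it. This is established for a ClfB-free strain making FnBPB from a multicopy plasmid, so your system needs its own check.

Above all, obtain the binding domain of a different adhesin that shares your protein's ligand. Use bacteria lacking that second adhesin, or you may merely block its contribution. You also need a domain that doesn't bind your cells.

Divide one donor's cells among no pretreatment and the three domains, each at 6 µM. Wash, add bacteria, and score coded samples for total counts and clumps. Include an adhesin-negative strain for background, and repeat across donors.

If your protein's domain lowers counts without clumps while the control changes nothing, keep using it. If not, record that result as inconclusive and work with the second adhesin's domain, as long as it inhibits and the control does not.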